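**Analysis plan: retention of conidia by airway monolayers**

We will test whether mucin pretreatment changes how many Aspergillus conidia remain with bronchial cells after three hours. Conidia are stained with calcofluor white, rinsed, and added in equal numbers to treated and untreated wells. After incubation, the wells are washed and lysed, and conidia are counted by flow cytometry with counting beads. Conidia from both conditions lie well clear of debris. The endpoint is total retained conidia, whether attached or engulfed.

**Choice of readout.** We will use the flow counts directly. Calcofluor misleads when it is added after coculture and weak staining is taken as evidence of entry. Conidia outside epithelial cells can stain poorly, so cell-free gates overstate internalization, and confocal z-stacks with labeled host membranes are needed to establish location. In this design, the dye is applied before the conidia meet any cells and serves only to identify them. Attached and engulfed conidia contribute equally to the endpoint, so imaging their position is unnecessary.

**Calculation.** One conidial gate will be applied to all samples. Conidia per well will equal conidial events × beads added / bead events. Percent retention will equal 100 × conidia recovered / conidia added.

**Comparison.** Replicate wells will be averaged within each independent experiment. We will report the mean paired difference between mucin-treated and untreated cultures, with its 95% confidence interval, using the experiment as the unit of replication.

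**Reporting.** Washing will be identical across conditions, and the outcome will be described as retention.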